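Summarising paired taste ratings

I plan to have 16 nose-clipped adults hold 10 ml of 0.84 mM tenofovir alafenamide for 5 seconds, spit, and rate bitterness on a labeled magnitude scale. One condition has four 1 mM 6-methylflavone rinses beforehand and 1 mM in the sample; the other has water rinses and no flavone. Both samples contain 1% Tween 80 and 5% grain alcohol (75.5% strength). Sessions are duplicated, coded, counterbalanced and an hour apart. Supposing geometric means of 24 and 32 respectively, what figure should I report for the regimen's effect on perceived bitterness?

The ratio of geometric means is 24/32, or 0.75. With the same participants in both conditions, this equals the geometric mean of their individual ratios, so it suits the paired design. The question is whether anything in the cups or the handling makes that comparison misleading.

The flavone could have some bitterness of its own. If it added a few scale points, suppression of the drug's bitterness would be larger than the ratings suggest. However, the requested quantity is the bitterness perceived under the whole regimen, and any taste from the flavone properly belongs in that total. It would matter only for a claim about the extent of receptor blockade.

Tween 80 and ethanol also do more than dissolve the compounds. Tween has an off-taste and forms micelles that can hold some drug, while ethanol, at about 3.8% after dilution, can taste faintly bitter or sweet. Both samples contain the same amounts, and 1 mM flavone is small beside roughly 8 mM Tween, so a large change in free drug between conditions is unlikely. If the flavone rinses also contain this vehicle, any adaptation to it is part of the regimen being compared with water rinses, although it limits attribution to the flavone alone.

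Finally, bitterness or flavone could linger on the oral surfaces. A five-second exposure followed by spitting and an hour's wait should leave little carryover, and counterbalancing spreads any remainder across both orders. Nose clips largely remove odour cues.

The figure to report is a 25% reduction in geometric mean bitterness rating, from 32 to 24 (ratio 0.75), for flavone pre-rinses plus flavone in the sample, relative to water rinses and the flavone-free sample. Its confidence interval should come from the 16 within-person log ratios, after averaging each person's duplicates on the log scale.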